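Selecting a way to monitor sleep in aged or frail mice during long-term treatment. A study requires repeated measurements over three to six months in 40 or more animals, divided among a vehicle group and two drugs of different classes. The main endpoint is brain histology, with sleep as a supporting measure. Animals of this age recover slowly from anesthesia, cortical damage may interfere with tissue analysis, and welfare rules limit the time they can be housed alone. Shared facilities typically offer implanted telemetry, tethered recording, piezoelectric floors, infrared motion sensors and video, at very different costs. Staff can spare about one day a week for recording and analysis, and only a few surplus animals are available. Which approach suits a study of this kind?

I would use piezoelectric cages in short, repeated sessions, with a small EEG check in the surplus animals. Piezo needs no anesthesia, leaves the cortex intact and scores automatically. Its main weaknesses are that it can mistake sedation for sleep and does not reliably separate REM from non-REM.

1. Record each mouse at baseline and then every four to six weeks. Allow one to two days of acclimation and three of recording, within your single-housing limit. Twelve cages used weekly cover 48 mice in four weeks, which should fit your staff time.

2. Balance all three groups across each run, and stagger treatment starts so that mice are recorded at the same stage. Return them to their original cage mates. Males may fight on reunion, so separate and reunite whole cages together with some old nesting material.

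3. Validate early with simultaneous EEG/EMG and piezo in three or four of the fitter surplus aged mice. Allow two weeks of recovery, then give each mouse vehicle and both drugs at the study's doses and dosing time, in balanced order with washouts. Scoring errors can differ by drug and masquerade as a treatment effect or hide one, so calculate piezo minus EEG sleep for each treatment, separately for light and dark phases. Tethered recording is adequate here and usually cheaper than telemetry.

4. Choose your outcomes beforehand, such as total sleep, light and dark phase sleep, and the hours after dosing. Weigh mice around each session, and provide a standard amount of nesting material and accessible food, since frail mice chill easily alone.

Telemetry in a separate cohort is better if sleep stages or delta power become central. Video is a reasonable fallback if piezo is unavailable, counting at least 40 seconds of immobility as sleep, although nests obscure the view. Infrared sensors are cheapest and suit rest and activity rhythms. Both share the sedation problem and generally still need single housing.

If validation is impossible or shows poor agreement for one drug, keep the piezo schedule and report that comparison as rest rather than confirmed sleep. If the drugs give equal piezo gains but different histology, sleep duration could still be the cause. Ruling it out requires a close match on EEG, which may take more mice than you can spare.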